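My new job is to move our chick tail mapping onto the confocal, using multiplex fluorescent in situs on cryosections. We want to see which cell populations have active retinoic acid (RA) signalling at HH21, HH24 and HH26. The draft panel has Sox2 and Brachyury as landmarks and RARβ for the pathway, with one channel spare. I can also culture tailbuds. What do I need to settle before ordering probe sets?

The main thing is to give the spare channel to Crabp2. By in situ hybridisation, RARβ is weak in the late chick tailbud although RA is signalling there. Crabp2 shows up clearly, goes down in most specimens when receptors or synthesis are blocked, and goes up with extra RA. I shouldn't count on a different microscope to rescue RARβ. With the draft panel, I could end up labelling responding cells as negative.

First, I'll order both targets and assign them separate jobs. RARβ will cover the trunk neural tube, and Crabp2 will cover the tailbud. Bright RARβ in the trunk will tell me that its probe set works, but I won't use it to set a cutoff for the tail.

Second, I'll cut sagittal sections through the chordoneural hinge, where the neural tube and notochord ends meet, and process all three stages together. The landmarks should help me separate the hinge from the mesoderm progenitors.

Third, I'll check my images against the expected pattern. At HH21, Crabp2 should be in the mesoderm progenitors and out of the hinge. By HH24 it should include the neural part of the hinge, and by HH26 a few distal notochord cells. RA dependence isn't established for those last two sites individually, so my legend will simply call them Crabp2-positive.

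Fourth, if I want to claim more for either site, I'll culture matched tailbuds in vehicle or in LG100815 and LG101208 combined at 5 µM, to block the RAR and RXR receptors. I'll start with 24 hours, stain the groups together, image with identical settings and look for a drop at that site.

Finally, I'll draw domains without converting pixel values into RA levels, since the stain doesn't measure concentration. The order goes in with four probe sets, and the tailbud figure gets built on Crabp2.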